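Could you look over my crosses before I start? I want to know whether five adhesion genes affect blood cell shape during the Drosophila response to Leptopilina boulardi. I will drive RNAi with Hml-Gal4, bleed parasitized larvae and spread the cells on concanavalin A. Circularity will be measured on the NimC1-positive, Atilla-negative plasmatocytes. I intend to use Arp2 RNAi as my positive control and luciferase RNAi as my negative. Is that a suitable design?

Go ahead with Hml-Gal4 and the Arp2 control. Arp2/3 or WAVE knockdown fails as a shape control when the scored cells are lamellocytes, which stay normal in appearance. Those screens need frl, Rac2 or Cdc42 RNAi, with Tep4-Gal4 as the default driver. Your measurements come from plasmatocytes, which Arp2/3 knockdown does deform, so your control suits your cells.

Spread every genotype for the same time, calculate 4π × area/perimeter², and compare the five candidates with luciferase RNAi, reading misshapen Arp2 knockdown cells as the sign of a working assay.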